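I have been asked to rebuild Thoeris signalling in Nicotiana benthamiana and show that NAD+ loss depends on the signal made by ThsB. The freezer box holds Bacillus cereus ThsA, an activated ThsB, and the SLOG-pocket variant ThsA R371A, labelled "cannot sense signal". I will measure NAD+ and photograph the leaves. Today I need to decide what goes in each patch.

R371A looks like my negative control, but the SLOG domain appears to restrain the NADase as well as sense signal. Damaging it can drain NAD+ and kill leaves without ThsB. I will first express R371A alone beside wild type alone, measure NAD+ at about 40 hours, and score death on days five to six. Greater depletion at comparable protein levels means autoactivity. I can call it signal-blind only if its baseline activity is not raised and active ThsB adds nothing. My negatives will be catalytically dead ThsA N112A and wild type with catalytically dead ThsB.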